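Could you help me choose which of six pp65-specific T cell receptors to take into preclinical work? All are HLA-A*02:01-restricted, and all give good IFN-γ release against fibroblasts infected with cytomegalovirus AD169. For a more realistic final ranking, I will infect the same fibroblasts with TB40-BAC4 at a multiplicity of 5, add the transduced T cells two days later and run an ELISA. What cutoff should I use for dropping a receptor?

A cutoff could discard six useful receptors. With T cells first added at 48 hours, TB40-BAC4 can give only background, even after IFN-γ pretreatment and despite lacking US2, US3 and US6. Its remaining immunoevasin, US11, probably suffices without AD169's unusually abundant pp65.

Laboratories report mixed results, so pilot before ranking. Using one stock, vary addition time, dose and effectors separately. Include continuous co-culture from infection, where engineered cells can respond. Calculate (infected − uninfected) / (peptide-loaded − uninfected), and rank only under conditions that give values clearly above zero.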